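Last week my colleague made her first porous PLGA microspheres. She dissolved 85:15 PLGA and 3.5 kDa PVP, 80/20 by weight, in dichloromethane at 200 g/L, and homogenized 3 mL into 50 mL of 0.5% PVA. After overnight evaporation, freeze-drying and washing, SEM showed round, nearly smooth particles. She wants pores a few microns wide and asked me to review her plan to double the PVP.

She should correct the oil volume before touching the blend. Her oil-to-water ratio is 3/50, or 6% v/v. At 80/20, expect micron-scale pores only around 2–2.5%, with small pores or none from 3% upward. The likely reason, still untested, is that slowly hardening droplets lose their PVP to the bath, so extra PVP might simply be lost too.

I recommend setting oil volume = 0.02 × bath volume, which gives her 1.0 mL. She should resist cutting further to get below dichloromethane's water solubility of roughly 1–1.5%. The useful window lies somewhat above saturation, and a 1% ratio gives submicron pores.

Because the evidence for this window is limited, she should make batches with 0.75, 1.0, 1.25 and 1.5 mL of oil, each in 50 mL, with everything else unchanged. She can then measure pores on several particles per batch by SEM and confirm PVP removal by FTIR. If she still wants larger pores, that is the time to add PVP, with the ratio held at 2%.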